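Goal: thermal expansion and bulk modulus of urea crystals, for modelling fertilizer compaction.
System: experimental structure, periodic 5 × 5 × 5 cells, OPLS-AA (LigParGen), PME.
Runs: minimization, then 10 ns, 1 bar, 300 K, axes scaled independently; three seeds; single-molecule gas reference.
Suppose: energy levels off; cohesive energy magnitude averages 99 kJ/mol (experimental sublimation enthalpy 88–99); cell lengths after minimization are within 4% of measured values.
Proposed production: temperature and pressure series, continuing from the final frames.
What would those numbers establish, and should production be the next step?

Minimization removes strain, but it also leaves the molecules in the nearest energy minimum. Starting from a symmetric experimental crystal, it can preserve an arrangement that thermal motion would destroy. Agreement within 4% therefore shows, at best, a nearby static minimum. If the box was fixed during minimization, it shows nothing.

What else happens during 10 ns at 300 K? Molecules can rotate and exchange hydrogen bonds, while independent axis scaling lets the box follow them into a different packing. That is a real risk here, because urea's open tetragonal structure depends on directional hydrogen bonds, and LigParGen parameters are not fitted to preserve it. The energy would level off after a transformation too, and all three seeds could undergo the same one.

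Would the cohesive energy expose that? Adding RT to 99 kJ/mol gives a sublimation enthalpy near 101.5 kJ/mol, slightly above the experimental range. However, alternative packings often differ by only a few kJ/mol, and even melting costs only about 14, comparable to the range's width. A somewhat overbound model could give this value with the wrong structure.

The other ingredients are less troubling. PME handles the long-range electrostatics, and the shortest box edge, about 2.35 nm, accommodates a typical 1.0 nm cutoff. A single molecule is an appropriate reference for dilute vapour.

Continuing from the final frames saves equilibration, but also passes any transformation into every production run. The resulting curves might be smooth and reproducible while describing a different solid. So far, the numbers establish only a settled state with roughly the right cohesion, since the sole structural comparison precedes the dynamics.

Before production, compare the last few nanoseconds of each existing trajectory with the room-temperature crystal structure. The a and b lengths should remain equal, all axes should stay within a few percent of experiment, and the carbonyls should remain antiparallel along c with their hydrogen-bond network intact. If all seeds pass, proceed from those frames. If the lattice has rearranged or disordered, switch to parameters developed for crystalline urea and repeat the equilibration first.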